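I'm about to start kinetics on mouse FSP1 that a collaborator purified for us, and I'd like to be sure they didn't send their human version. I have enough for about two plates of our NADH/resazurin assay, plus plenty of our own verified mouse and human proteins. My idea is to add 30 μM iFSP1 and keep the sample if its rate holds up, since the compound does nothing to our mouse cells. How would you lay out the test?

Use about 2 μM instead, because genuine mouse protein would probably lose around 70% of its rate at your dose. Its resistance in cells doesn't carry over to this assay, where the IC50 is approximately 13 μM, versus 0.33 μM for human. Those numbers have had little independent checking, so first run repeated dilution series on your verified proteins with identical substrate concentrations. Multiply the two fitted IC50 values and take the square root. Test the gift at that concentration beside both controls, and accept it if it falls within your mouse range and clear of the human one.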